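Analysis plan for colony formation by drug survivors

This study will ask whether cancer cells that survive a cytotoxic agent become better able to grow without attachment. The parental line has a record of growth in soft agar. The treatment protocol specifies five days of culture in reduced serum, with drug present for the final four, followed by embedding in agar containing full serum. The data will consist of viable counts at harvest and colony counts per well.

The conventional analysis compares survivors with serum-matched vehicle cells alone, but this can overstate a gain. Low-serum preculture may almost eliminate parental colony formation, with no rescue by full-serum agar. Substituting a full-serum control could instead conceal a drug effect.

We will therefore cross drug and vehicle with reduced and full serum, assigned at seeding. Because suppression is poorly characterized and may not extend to this line, untreated cells will be piloted after both precultures. If they perform alike, the matched pair will suffice.

All arms will be harvested identically, plated in triplicate at equal viable numbers, and scored on day 14. Efficiency will equal colonies divided by viable cells plated. The effect measure will be treated minus vehicle efficiency within each serum level, avoiding ratios with near-zero denominators.

Full-serum vehicle wells will be examined first. Growth there without growth of viable low-serum controls will indicate a suppressed baseline. Failure of both will prompt checks of viability, gel, and line competence. An advantage over only the low-serum control will be reported as specific to that condition. Claiming a broader gain will require increases at both levels.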